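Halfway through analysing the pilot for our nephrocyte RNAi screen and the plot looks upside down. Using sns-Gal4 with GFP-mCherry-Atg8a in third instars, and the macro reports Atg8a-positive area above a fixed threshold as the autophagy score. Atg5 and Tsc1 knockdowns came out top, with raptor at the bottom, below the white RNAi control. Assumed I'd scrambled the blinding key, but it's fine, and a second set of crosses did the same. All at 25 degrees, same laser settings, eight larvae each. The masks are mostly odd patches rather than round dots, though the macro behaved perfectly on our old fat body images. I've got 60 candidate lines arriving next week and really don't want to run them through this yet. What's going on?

Your macro is most likely measuring uncleared reporter, so the biology may be right and the score backwards. Nephrocytes seem to degrade this reporter too fast to show the large puncta you get in fat body. Atg5 loss blocks autophagy and Tsc1 loss suppresses it, leaving bright cytoplasmic reporter and aggregates that cross a fixed threshold as patches. Raptor loss promotes turnover and reduces synthesis, making cells dimmer. Atg5 coming top is the giveaway, since it should have very few real autophagic structures.

I'd do the following before the lines arrive:

1. Overlay the masks on the separate raw channels for about five cells per genotype. Patches covering diffuse green and red cytoplasm would confirm the problem. Check for saturation too, since clipped images can't be rescued, and make sure the dimmest cells are above background.

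2. Reanalyse the pilot by outlining whole cells in a consistent plane, subtracting background measured outside the tissue and measuring mean GFP without a threshold. Average five to ten cells per larva, divide by the white RNAi mean and treat larvae as replicates. Read lower GFP as more autophagy. Results with this readout vary between labs, so check that Atg5 and Tsc1 come out above white, and raptor below it.

3. Avoid red-only area and mCherry/GFP ratios, since cleaved mCherry may persist and aggregate. Record cell size, because Tsc1 and raptor also change growth and expression, and keep the driver, temperature and number of UAS transgenes constant.

4. If the pilot was fixed and the controls separate poorly, compare a few live preps in Schneider's medium. Fixation can distort large vacuoles and restore quenched GFP. If only the live controls separate, screen live.

5. Stain the four pilot genotypes for Ref(2)P. Clear accumulation with Atg5 RNAi would independently support the block, and gives you a fallback screen for reduced autophagy if GFP intensity proves noisy.

Don't take dimness alone as proof, because any line that lowers expression or makes cells sick would look like an autophagy inducer. Retest hits with plain GFP under sns-Gal4, see whether Atg5 co-knockdown restores the signal in dim ones, and confirm the important ones by EM. Once the controls rank sensibly in both sets of crosses, lock the settings and include white, Atg5 and raptor in every batch. Eight larvae is reasonable for the first pass, with hits confirmed using a second hairpin.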